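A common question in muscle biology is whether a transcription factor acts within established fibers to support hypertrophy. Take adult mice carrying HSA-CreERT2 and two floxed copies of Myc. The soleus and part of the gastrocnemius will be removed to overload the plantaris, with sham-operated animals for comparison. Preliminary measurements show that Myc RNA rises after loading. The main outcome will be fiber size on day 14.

Complete all tamoxifen treatment well before the operation. Five daily doses ending 14 days beforehand are a reasonable precaution, and none should follow.

Maintenance doses seem attractive because most fibers acquire a progenitor, with its intact Myc, within two weeks. However, differentiating progenitors also activate the HSA promoter and apparently undergo deletion, probably while still unfused. Should they need Myc to contribute, the resulting small fibers and fibrosis would be wrongly blamed on its loss from established fibers.

Allow expression to return, and quantify it. Establish recombination efficiency, e, in unoperated muscle, and locate Myc RNA after overload by in situ hybridization. With N0 nuclei per sham fiber and N1 per overloaded fiber, roughly 1 − e × N0/N1 of myonuclei are unrecombined. Where re-expression is considerable, a normal gain in cross-sectional area cannot show that Myc is dispensable.

Progenitor deletion rests on sparse evidence, and reports conflict. Genotype sorted myogenic cells, differentiating cells included, three to seven days after surgery, and prolong the drug-free interval if tamoxifen-dependent recombination appears.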